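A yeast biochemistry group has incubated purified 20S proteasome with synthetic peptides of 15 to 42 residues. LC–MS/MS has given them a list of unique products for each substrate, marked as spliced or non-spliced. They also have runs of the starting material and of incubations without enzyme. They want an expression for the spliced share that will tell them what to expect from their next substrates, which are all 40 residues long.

First divide the products into terminal ones, which contain the substrate's first or last residue in either splice partner, and internal ones.

The division follows from how fragments arise. Releasing an end takes one cut, while releasing an interior piece takes two. End fragments are therefore more plentiful and probably feed splicing preferentially.

Among N unique products, let a fraction w be terminal. If the terminal and internal spliced fractions are T and I, there are NwT + N(1 − w)I spliced products. Dividing by N gives:

Spliced share = wT + (1 − w)I.

Extra length adds interior but no ends, so w shrinks and the share tends to fall, although possible pairings multiply. Starting values of T = 0.5 and I = 0.13, with w assumed to be 0.1–0.3, predict 17–24% at 40 residues. These values are tentative for yeast, so plot your own against length.

The derivation assumes real splices. Digested synthesis impurities mimic them and escape enzyme-free controls, so exclude junctions found in faulty starting material and confirm key products with independently synthesized substrate.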